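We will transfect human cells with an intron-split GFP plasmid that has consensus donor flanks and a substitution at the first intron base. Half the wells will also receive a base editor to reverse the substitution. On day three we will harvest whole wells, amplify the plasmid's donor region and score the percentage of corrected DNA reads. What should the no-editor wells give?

A singly altered construct supplies the baseline, which is risky when an assay can magnify leftover function. These wells may indeed be green. With consensus flanks, one donor change preserves considerable fluorescence, probably through residual splicing from many plasmids, and darkness requires a second hit.

To inflate the baseline, however, splicing must influence what is counted. Here the count comes from DNA in unsorted cells, and splicing a transcript doesn't correct its template. Expect corrected reads only at the background error rate, and proceed as drafted.

1. Harvest all wells on day three.
2. Amplify and sequence the donor region.
3. Compare corrected fractions with and without editor.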